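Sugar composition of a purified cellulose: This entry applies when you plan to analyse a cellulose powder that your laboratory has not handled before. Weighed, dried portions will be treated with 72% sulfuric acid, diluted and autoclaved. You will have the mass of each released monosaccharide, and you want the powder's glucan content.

The usual approach swells for one hour and normalises sugars to 100%, which hides any glucan left undissolved. This happens with Emcocel HD90, although the evidence covers just one batch. Before normalising, centrifuge, look for residue, and compare (0.90 × hexose mass + 0.88 × pentose mass) with dry mass, using Avicel PH-101 as a control. If you find residue, or recovery trails Avicel's beyond replicate scatter, ball-mill and swell for four hours at room temperature. Keep both changes if glucose rises without other sugars falling, and report any remaining shortfall.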